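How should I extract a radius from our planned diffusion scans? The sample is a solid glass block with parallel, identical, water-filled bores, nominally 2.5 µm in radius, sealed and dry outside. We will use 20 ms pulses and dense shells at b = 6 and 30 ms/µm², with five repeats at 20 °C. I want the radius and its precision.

**Best answer**

Repeats passed through one model share its mistakes, so ask whether yours leaves anything out. In vesicle fusion assays, for instance, replicates can agree although swapping the dyes between vesicle populations changes the answer.

In brain, spherical-mean and spherical-variance radii can each repeat and still disagree, possibly because glial processes inflate both, usually the former more. That requires water somewhere besides the modelled cylinders. All your water is in identical bores, so there is no second compartment to contribute.

Use the ordinary spherical mean (SM). Fit each shell with a Rician likelihood, normalise to the unweighted signal, and take y = √b·SM. Then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀), for gyromagnetic ratio γ, gradient amplitude G and pulse duration δ. Use water's diffusivity, D₀ ≈ 2.0 µm²/ms, and report the mean and spread of your repeats.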